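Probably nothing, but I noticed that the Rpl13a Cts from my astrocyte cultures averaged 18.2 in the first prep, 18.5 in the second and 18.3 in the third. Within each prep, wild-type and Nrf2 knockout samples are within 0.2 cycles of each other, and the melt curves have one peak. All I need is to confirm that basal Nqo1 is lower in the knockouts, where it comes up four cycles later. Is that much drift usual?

Yes, that's entirely usual. A spread of 0.3 cycles across independent preps is very good, and small differences in RNA input or reverse transcription easily account for it. What matters is that Rpl13a doesn't change with genotype, and yours agrees within 0.2 cycles. That could shift your estimate by about 15%, whereas four cycles means roughly 16-fold less Nqo1, assuming near 100% efficiency. A large drop is just what you'd expect without Nrf2.

You can go ahead with the data you have:

- Subtract each sample's Rpl13a Ct from its Nqo1 Ct, after averaging technical replicates.
- Compare knockout with wild type within each prep, which cancels the drift between preps.
- Run a paired t-test on those ΔCt values, with the three preps as your n, and plot the three fold changes as individual points.

There's no need to rerun anything or add another reference gene for a difference this large.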